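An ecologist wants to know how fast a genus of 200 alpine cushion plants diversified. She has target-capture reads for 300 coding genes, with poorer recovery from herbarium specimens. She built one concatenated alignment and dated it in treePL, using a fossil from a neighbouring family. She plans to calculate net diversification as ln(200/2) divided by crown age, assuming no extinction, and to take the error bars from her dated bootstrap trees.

Molecular dates rest on relative branch lengths: crown age ≈ calibration age × crown depth / calibrated node depth, with depths in substitutions per site.

**1. What will her error bars miss?**

They omit processing effects, because all replicates share one alignment. Treating distant outgroups or patchy specimens differently can alter the depth ratio without rearranging the tree.

**2. How much could this affect the rate?**

Ages can move by tens of percent, and an age half again as old cuts her rate by a third. Evidence on typical shifts is thin, so she must measure her own.

**3. What should she do before quoting a rate?**

She should make nucleotide and codon-aware alignments, then filter each at about 15%, 50% and 80% of genes per sample, keeping the taxa that define both nodes. With the fossil fixed, each version needs new branch lengths, cross-validated smoothing and dated bootstraps. She should then convert every defensible age to a rate and present the spread as a sensitivity range.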